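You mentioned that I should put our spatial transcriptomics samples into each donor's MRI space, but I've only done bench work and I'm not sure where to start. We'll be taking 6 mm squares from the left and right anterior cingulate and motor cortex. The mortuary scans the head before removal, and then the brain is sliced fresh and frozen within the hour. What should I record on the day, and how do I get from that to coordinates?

The key is to photograph every slab before and after sampling. You locate each square on its photograph, then match the photograph to the MRI, a step called registration.

Beforehand, request a 3D T1 and ideally T2 scan at 1 mm or finer, as DICOM files. Recruit an imaging colleague and rehearse on an animal brain.

On the day, cut coronal slabs about 10 mm thick using a guide. Photograph from directly overhead on a matte, contrasting board, with a ruler level with the cut face and labels for donor, slab number, left, right and face shown. Repeat after removing the squares, without moving the slab. Record slab thicknesses, block IDs, which face will be sectioned, and times of death, scanning and freezing. Ink one corner of each block for orientation, and later log section depth at the cryostat.

Afterward, load the MRI into 3D Slicer, which is free. Scale each photograph using the ruler, mark eight to ten matching landmarks per hemisphere, and fit a landmark transform. Fit left and right separately, because the hemispheres can slide against each other, putting facing cingulate squares at different MRI levels. If the folds still differ, have your colleague add smooth warping within the slice and in depth together, allowing roughly 7 mm in depth. If a square spans the midline, blend the two fits there to avoid a seam. Then apply the transform to each square's corners to get coordinates in millimeters. Check against spare landmarks, especially in both cingulates, expecting errors of a few millimeters.

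Motor cortex is hard to recognize once sliced, so ink the precentral gyri first.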